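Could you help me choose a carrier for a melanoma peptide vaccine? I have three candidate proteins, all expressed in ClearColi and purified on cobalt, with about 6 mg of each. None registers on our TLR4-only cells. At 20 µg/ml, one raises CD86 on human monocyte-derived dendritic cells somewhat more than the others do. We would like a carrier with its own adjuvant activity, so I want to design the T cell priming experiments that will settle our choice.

Put all three carriers through polymyxin B resin and check them on monocytic reporters rich in CD14 before you rank them. Your favorite may simply carry the most bacterial material. A TLR4-only assay misses the likely culprits, lipoproteins acting through TLR2, and any T cell comparison would inherit that error. The resin can strongly reduce this activity even when there is no TLR4 signal to remove.

Begin by dialyzing each carrier into 150 mM NaCl with phosphate at pH 7.4. Bring it to 1 mg/ml and hold some back untreated. For each milligram, rinse 200 µl of resin twice in endotoxin-free PBS, then rotate it with the protein for 8 hours at room temperature. Pilot this on a little of each carrier to see whether it stays soluble and comes back, as the conditions have not been widely tested. Afterward, take off the beads, filter sterilely, requantify and freeze in aliquots.

Next, obtain THP-1 NF-κB reporters supplemented with TLR4, MD2 and CD14. This choice matters because the unsupplemented line may make a dirty carrier look nearly clean while detecting your lipopeptide control perfectly well. Seed 50,000 cells in 100 µl with dilutions bracketing 20 µg/ml, matching treated and untreated samples by protein concentration so that poor recovery cannot flatter the result. Add control wells for buffer, ultrapure LPS and synthetic lipopeptide, and measure live-cell fluorescence at 24 hours.

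You want each carrier to look like buffer at 20 µg/ml. Give any that does not another round on fresh resin, or make it in mammalian cells.

Then repeat the dendritic cell comparison. Some contamination may remain, so include an empty-vector preparation taken through every step, or verify the leader as a mammalian product. Build the priming experiments around the differences that survive. If none does, you have no evidence yet for choosing on adjuvant activity.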